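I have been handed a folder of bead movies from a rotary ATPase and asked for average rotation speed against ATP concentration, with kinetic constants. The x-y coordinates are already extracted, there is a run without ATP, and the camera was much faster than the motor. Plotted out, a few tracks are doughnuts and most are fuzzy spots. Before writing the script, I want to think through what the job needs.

I should use the directional power spectrum both to choose the beads and to measure them. Those fuzzy spots may include most of my rotors, and the doughnuts may be the slow ones. Using doughnuts alone could cost something like a fifth of Vmax, and neither Km nor the fit would warn me. Nor can I just count angles on everything, since noise that carries a point across the center loses turns.

First I'll take all tracks, including the no-ATP run, and drop pairs, judged by brightness or radius, and tracks that switch beads. For each, I'll compute the two-sided spectrum of x + iy, with F for power in the motor's direction and R for the reverse. My score is sum(F − R)/sum(F + R). The sums end at half the frame rate and, to avoid drift, begin at 10 Hz or 5% of the usual rotation rate, whichever is smaller.

Where a bead pauses, I'll fit a robust piecewise trend to its angle and keep the longest run above a third of its peak speed. Then I'll fit a Gaussian to that run's F − R and read revolutions per second from its center.

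To start, a bead must score at least 0.15 overall and 0.2 while spinning, with at least 80% of the difference area under the Gaussian. On a plot of score against apparent angular speed, I expect a symmetric control and a one-sided tail with ATP. I'll tighten until hardly any controls pass and mirror the thresholds to estimate false positives. Then I can average at each concentration and fit the kinetics.

The size of the bias isn't well established, so I need two checks. On clean beads, with at most 2% of points inside a third of the orbit radius, angle and spectral speeds should agree. That tests the estimator. Comparing their spectral speeds with those of the other rotors then tests selection.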